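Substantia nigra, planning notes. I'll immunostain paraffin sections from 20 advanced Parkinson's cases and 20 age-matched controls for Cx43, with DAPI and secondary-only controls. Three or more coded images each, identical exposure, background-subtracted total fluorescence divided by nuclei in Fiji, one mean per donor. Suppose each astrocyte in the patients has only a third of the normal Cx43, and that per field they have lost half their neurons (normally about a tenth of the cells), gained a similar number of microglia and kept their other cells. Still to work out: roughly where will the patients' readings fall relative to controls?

Our readout is Cx43-channel light divided by all nuclei, so let's check whether a changed cell mix could mimic a loss. Out of 100 control cells, patients lose five neurons and gain about five microglia. We still have 100 nuclei and the same number of astrocytes, which supply most of the Cx43. If Cx43 per astrocyte were unchanged, we'd read about 100% of control. Getting a third through dilution alone would require tripling the nuclei.

What else changes the light? Lipofuscin adds fluorescence, while neuromelanin absorbs it, and losing nigral neurons alters both. But pigment occupies a limited part of the field, so it is unlikely to rival a threefold change in an abundant astrocytic protein, and our secondary-only sections will show the autofluorescence. If leftover background and non-astrocytic staining made up a tenth of the control signal in both groups, we'd read 40% instead of 33%.

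So we should expect patients at roughly a third of the control reading, perhaps slightly higher with residual background. With these cell numbers, that drop fairly reflects less Cx43 per astrocyte.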